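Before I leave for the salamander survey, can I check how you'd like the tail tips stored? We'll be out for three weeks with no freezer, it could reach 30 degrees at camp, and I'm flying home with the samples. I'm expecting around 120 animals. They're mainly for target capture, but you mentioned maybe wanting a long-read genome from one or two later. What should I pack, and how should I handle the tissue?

Please put the tips in 95 to 100% non-denatured ethanol. That will keep them fine for target capture through three weeks at 30 degrees.

1. Pack about 150 O-ring screw-cap 2 mL tubes, a litre of ethanol, transfer pipettes, fine scissors, forceps, nitrile gloves, bleach, clean water, Parafilm, tube boxes and zip bags. Add ten tubes of DNA/RNA Shield or DESS (salt-saturated DMSO and EDTA) for the genome candidates.

2. Take about 5 mm of tail, or what the permit allows. Change gloves between animals, and bleach, thoroughly rinse and dry the tools to avoid carrying over DNA or chytrid.

3. Put each tip straight into at least ten volumes of ethanol, slitting thick pieces so it penetrates. Replace the ethanol after 24 to 48 hours, because water from the tissue dilutes it. This is the step that matters most.

4. Put a pencil label inside each tube as well as numbering the outside, since leaks erase marker. Keep the boxes in a shaded cooler and photograph the data sheets daily.

5. For the genome candidates, split a larger tip between buffer and ethanol, and keep these coolest. Treat them as a backup, because warm storage shortens DNA and a tip may not yield enough for a genome as large as a salamander's. We would ideally use flash-frozen tissue, from a later trip or a dry shipper rated for the whole of this one. Otherwise, sample those animals in the last day or two.

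6. Arrange ethanol at the destination, as you can't fly with the bulk supply. For the return, ask the airline now about IATA special provision A180, which covers specimens in small volumes with heat-sealed bags, absorbent and strong outer packaging. If they refuse, collect everything in DESS, which is nonflammable. Carry your collecting permits and any export and import paperwork.

Once you're back, top up the ethanol and freeze everything, with the genome samples at minus 80.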